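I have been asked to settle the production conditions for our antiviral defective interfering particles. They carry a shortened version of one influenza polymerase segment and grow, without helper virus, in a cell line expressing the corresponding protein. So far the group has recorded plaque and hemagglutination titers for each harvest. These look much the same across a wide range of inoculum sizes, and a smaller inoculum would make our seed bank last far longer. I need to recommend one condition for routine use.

Above all, I need to rank the harvests by how well they suppress virus in non-complementing cells, including a low challenge multiplicity such as 0.01. A challenge of 10 could make strong and weak material look alike. I will read plaques on non-complementing cells too, since hemagglutination would count defective progeny.

Why can't I trust the existing titers? Our producer line makes the shortened segment unnecessary. A particle without it should score in both assays while contributing no competing RNA. With very little seed, most cells are first infected by one particle, so segment-free lineages probably expand without being restored by co-infection. Saving seed could cost me more than tenfold in suppression without moving the titer.

To get material for that comparison, I will run tenfold steps from 0.1 to 0.0001 plaque-forming units per cell. Each culture gets harvested at its own plaque peak, before activity decays.

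Next I want RT-qPCR on released particles, using a primer across the deletion junction, plus assays for segments 5 and 8. I will divide the junction copies by the average of those two. If the references agree and the ratio drops, I will suspect segment loss. Both qPCR and plaque counts can wander by 40–50%, so I need replicates. I will also look for new deletions in every segment by RT-PCR, remembering that a clean gel cannot tell me whether each particle is complete.

My choice will rest on suppression, with RNA content and plaque titer as joint support. The heaviest inoculum might give plenty of RNA yet poorer potency. I would start at 0.01, though 0.001 may do as well. The evidence is limited and the missing segments are inferred, so I should confirm with independent preparations and recheck whenever seed or scale changes. I must also note that MDCK assays with trypsin say little about interferon-mediated protection in animals.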